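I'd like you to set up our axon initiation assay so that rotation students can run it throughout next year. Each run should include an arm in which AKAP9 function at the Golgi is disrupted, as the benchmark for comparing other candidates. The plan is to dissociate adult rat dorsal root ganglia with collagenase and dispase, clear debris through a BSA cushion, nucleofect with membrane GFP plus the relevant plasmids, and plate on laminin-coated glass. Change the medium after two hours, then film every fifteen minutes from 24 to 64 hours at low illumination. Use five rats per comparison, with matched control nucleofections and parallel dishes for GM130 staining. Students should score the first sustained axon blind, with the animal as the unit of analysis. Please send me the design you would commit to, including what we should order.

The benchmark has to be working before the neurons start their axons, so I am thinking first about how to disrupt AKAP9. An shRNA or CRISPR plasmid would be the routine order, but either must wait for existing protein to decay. A Golgi-displacing AKAP9 fragment avoids that wait, but will neurons survive it? That cannot be worked out from principles. Experimental evidence, though limited, indicates that it serves for readouts at 24 to 36 hours but impairs viability over longer recordings. Weak or inducible expression might differ. In your 64-hour movies, dying cells could pass for blocked initiation. CRISPR delivered before plating does act soon enough to block initiation, although depletion should not be assumed at 24 hours.

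I would use knockout, accepting that it removes AKAP9 throughout the cell. Order BFP-marked Cas9 plasmids with AKAP9 and non-targeting guides, plus an AKAP9 antibody. Nucleofect 1 µg alongside 1 µg of membrane GFP per million cells. Confirm depletion at 48 hours, and score viable BFP-positive neurons, checking that survival matches controls.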